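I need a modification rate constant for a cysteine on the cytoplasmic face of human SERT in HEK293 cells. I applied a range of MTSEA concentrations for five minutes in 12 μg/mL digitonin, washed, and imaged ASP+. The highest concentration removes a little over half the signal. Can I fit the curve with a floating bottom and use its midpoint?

Not yet, because that midpoint may describe reagent entry more than cysteine reactivity. MTSEA is nominally permeant, but with too little detergent even millimolar amounts can leave transporters unmodified. A floating bottom would treat them as modified protein that still binds.

First repeat the curve, covering 1 μM to 5 mM, at several digitonin levels between zero and somewhere above 25 μg/mL. Image with 10 μM ASP+, count only plasma membrane fluorescence, and subtract what remains with 10 μM fluoxetine. Each level needs its own MTSEA-free reference.

Work at the lowest level beyond which extra digitonin adds no inhibition. Verify that this amount alone nearly eliminates APP+ accumulation while leaving most ASP+ fluorescence, confined to the membrane. That pattern indicates open cells with surviving binding.

Only then take the IC50 and calculate k = ln(2)/(t × IC50), using 300 seconds and molar units. Measure the parent construct without the cysteine under identical conditions, and attribute the rate to your site only if the background is much slower.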